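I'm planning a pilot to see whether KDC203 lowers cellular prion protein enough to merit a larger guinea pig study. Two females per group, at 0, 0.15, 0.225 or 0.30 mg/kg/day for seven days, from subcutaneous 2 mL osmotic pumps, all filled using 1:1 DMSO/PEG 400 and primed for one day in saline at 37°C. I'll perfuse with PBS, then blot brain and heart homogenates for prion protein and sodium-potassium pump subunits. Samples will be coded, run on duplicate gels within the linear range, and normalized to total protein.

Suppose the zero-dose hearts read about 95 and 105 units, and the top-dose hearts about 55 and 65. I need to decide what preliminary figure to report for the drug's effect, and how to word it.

I get means of 100 and 60, so the arithmetic gives a 40% drop. Before attributing that to the drug, I wonder about the vehicle, since a week of DMSO and PEG 400 may not be inert. But the zero-dose animals get the same pumps, solvent, priming and surgery, so those effects are already in the baseline. Any drug lost to precipitation would reduce exposure, which argues for calling the doses nominal but wouldn't create a decrease.

Next I consider toxicity, because KDC203 is a cardiac glycoside and an injured heart could change its protein composition. Total-protein normalization handles general protein loss, and perfusion limits dilution by blood. Producing a 40% drop through tissue damage alone would take substantial injury, which nothing here indicates. I would report the animals' condition and the pump subunit results alongside, without claiming a mechanism.

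Taking the prion protein readings as given, I would report about 40% and write: "In a pilot with two female guinea pigs per group, cardiac prion protein normalized to total protein was approximately 40% lower after seven days of KDC203 at a nominal 0.30 mg/kg/day than with vehicle (55 and 65 versus 95 and 105 units)." I would show the intermediate doses too and make no significance claim. That supports a larger study, but the figure applies to heart, so any case for lowering prion protein in brain must come from the brain blots.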